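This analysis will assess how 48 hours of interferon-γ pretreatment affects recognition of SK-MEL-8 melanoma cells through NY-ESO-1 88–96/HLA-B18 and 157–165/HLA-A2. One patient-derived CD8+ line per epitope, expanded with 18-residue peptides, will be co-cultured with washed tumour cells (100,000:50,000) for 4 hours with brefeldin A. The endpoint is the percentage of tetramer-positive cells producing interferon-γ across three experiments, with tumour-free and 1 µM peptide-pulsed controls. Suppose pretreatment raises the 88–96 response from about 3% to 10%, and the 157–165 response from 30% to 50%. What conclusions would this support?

If consistent across the three experiments, the result will support the conclusion that interferon-γ pretreatment improves recognition of SK-MEL-8 through both epitopes. We will report a rise of 7 percentage points for 88–96, roughly threefold, and 20 points for 157–165, roughly 1.7-fold.

Could a less sensitive 88–96 line distort that reading? Each line is compared with itself on treated and untreated tumour cells, so its sensitivity is the same on both sides. Low sensitivity could make both of its values small, but it could not create the increase. Washing removes the added cytokine before the T cells arrive, and the tumour-free controls establish their spontaneous background.

Sensitivity would matter if we used the gap between the lines to claim that 88–96 is less abundantly presented. The 1 µM peptide control is probably saturating, so it confirms that both lines work without showing that they detect equally small amounts. Such a claim would need peptide titrations, as would treating the two fold changes as relative gains in presentation. Neither is needed to answer the question about pretreatment.

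The increase is consistent with the usual induction of HLA class I and antigen-processing machinery, although this assay does not identify the mechanism. Our conclusion will be that pretreatment enhances recognition by both lines, with recognition by the 88–96 line remaining modest.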